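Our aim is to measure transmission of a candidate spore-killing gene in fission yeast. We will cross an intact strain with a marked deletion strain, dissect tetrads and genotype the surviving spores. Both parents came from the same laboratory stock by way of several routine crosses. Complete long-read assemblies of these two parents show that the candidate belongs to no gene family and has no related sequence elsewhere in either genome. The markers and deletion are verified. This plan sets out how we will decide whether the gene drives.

A hasty result would mistake chance variation or a poorly growing marker strain for drive, so the analysis needs adequate counts and ordinary controls.

There is a further concern when a driver has close relatives, as wtf genes do. Gene conversion during routine crosses can copy driver sequence into a paralog and create an antidote that pushes transmission toward 50%. In that setting, the closest paralogs must be sequenced in both parents. Here, the assemblies show that neither parent has any related sequence to convert. That problem cannot arise, and we will proceed with the verified strains without a paralog screen.

We will calculate transmission as the number of viable spores carrying the intact allele divided by all viable spores genotyped. We will report a confidence interval and a binomial test against 50%. An unlinked marker will serve as a segregation control, and intact-by-intact and deletion-by-deletion crosses will establish baseline viability. Reproducible excess transmission, together with selective loss of deletion spores in the heterozygous cross, will be read as drive. Equal transmission will be reported as no detectable drive in this background.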